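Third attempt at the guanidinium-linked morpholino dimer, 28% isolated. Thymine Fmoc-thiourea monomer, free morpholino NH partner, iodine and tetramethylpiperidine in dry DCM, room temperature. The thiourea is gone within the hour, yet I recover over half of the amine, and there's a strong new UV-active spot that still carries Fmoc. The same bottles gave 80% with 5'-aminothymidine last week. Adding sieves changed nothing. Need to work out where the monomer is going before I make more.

My best bet is that your base is taking the monomer. Tetramethylpiperidine (TMP) is a secondary amine and, despite its bulk, competes with the morpholino NH for the carbodiimide, giving a guanidine that still carries Fmoc. A primary amine like 5'-aminothymidine outruns it, hence your 80%.

Run LC-MS on the spot. Relative to the thiourea, 107 Da heavier means the TMP adduct, 16 Da lighter means urea, and 34 Da lighter means carbodiimide or a cyclised isomer.

Replace TMP with N-ethylmorpholine, which is tertiary and cannot form a stable adduct. A large excess helps the yield and leaves Fmoc intact, so try 10 to 20 equivalents. To the amine (1.1 equivalents) in dry DCM, add iodine (1.2), then the base, and the thiourea last.

If you find urea instead, leftover carbodiimide may be hydrolysing on workup, which sieves wouldn't prevent. Add benzylamine to an aliquot once the thiourea has gone and analyse within minutes. A benzyl guanidine shows that live intermediate remains, so work at 0.1 to 0.2 M with 1.5 equivalents of amine and follow product formation for several hours, watching for Fmoc loss.

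If it has cyclised, premix the thiourea, amine and base, then add 1.0 to 1.1 equivalents of iodine in solution over 20 to 30 minutes at 0 °C before warming. Persistent cyclisation would justify protecting thymine N3.

Also check that the partner really is the free base, because acid carried over from detritylation consumes your base and slows coupling. Fluorine NMR will reveal trifluoroacetate, and a bicarbonate wash followed by thorough drying removes it.

If iodine still fails, try 1.5 equivalents of EDC hydrochloride with 2 of DIPEA in DCM, keeping mercury(II) chloride in DMF as the last resort. Settle this on 10 to 20 mg portions before making more monomer, with one aminothymidine control to confirm that the remaining stock is sound.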